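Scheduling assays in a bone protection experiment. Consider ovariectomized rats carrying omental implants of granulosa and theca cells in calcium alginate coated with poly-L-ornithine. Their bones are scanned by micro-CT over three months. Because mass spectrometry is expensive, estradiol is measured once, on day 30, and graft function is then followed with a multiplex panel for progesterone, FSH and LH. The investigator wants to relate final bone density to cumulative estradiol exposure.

The only estradiol measurement precedes the period when output may fall. In these capsules, estradiol can decline from about day 40-60 despite steady progesterone, suppressed gonadotropins and viable cells, so carrying the early value forward may overstate exposure. Laboratories' results differ for unknown reasons. Measure estradiol weekly through day 90 and calculate exposure from the area under each animal's curve. If it alone falls, suspect the gel, possibly calcification, before luteinization. Strontium crosslinking may prevent this, on limited evidence. Test it alongside calcium with matching empty capsules, since strontium itself affects bone.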